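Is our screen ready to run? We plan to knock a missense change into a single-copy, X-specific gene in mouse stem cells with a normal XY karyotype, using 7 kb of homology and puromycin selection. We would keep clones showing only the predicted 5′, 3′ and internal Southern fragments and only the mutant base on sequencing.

Your checks are all local, and checks with the same reach tend to overlook the same things. Two chromatin immunoprecipitation surveys can likewise miss the same protein-bound DNA sites, because both capture them in the same way. The danger in targeting is a long tandem duplication that preserves a normal copy, whose band and base get credited to the untargeted chromosome.

For that mistake, there has to be an untargeted chromosome carrying the gene. Your cells have one X. Any surviving normal copy would give a normal band and base with no innocent explanation, and your criteria would reject the clone.

Go ahead as written. In these cells, targeted fragments with no normal sequence remaining do demonstrate replacement.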